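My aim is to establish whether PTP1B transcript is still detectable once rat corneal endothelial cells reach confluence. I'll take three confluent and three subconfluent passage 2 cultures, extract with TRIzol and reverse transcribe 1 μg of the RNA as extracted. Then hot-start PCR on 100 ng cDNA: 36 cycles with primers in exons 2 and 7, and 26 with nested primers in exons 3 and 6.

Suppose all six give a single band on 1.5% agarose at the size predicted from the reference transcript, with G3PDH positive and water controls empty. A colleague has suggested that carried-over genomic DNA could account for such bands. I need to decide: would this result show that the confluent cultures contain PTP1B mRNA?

PCR copies everything between its primers, so product size distinguishes spliced from unspliced templates. TRIzol RNA without DNase treatment can carry some genomic DNA, and nested PCR is sensitive enough to find traces. However, the outer primers span five introns of the gene and the inner pair spans three. That adds kilobases, so the gene would either fail to amplify or give a much larger product. A single band at the predicted transcript size points to joined exons, nesting supports its identity, and the empty water controls argue against reagent contamination.

So yes, this result would show that the confluent cultures contain PTP1B mRNA.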